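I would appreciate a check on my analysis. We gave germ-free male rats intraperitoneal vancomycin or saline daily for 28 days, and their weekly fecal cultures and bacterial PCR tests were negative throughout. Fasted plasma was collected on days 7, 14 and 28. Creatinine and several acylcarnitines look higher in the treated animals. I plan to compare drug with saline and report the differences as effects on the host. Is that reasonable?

Yes, go ahead. That reading becomes unsafe in rats carrying gut bacteria, where repeated vancomycin injections can lower secondary bile acids and hippuric acid much like oral doses, despite mainly renal clearance. Your rats were germ-free throughout, so any drug reaching the intestine had no community to disturb.

Log-transform the concentrations and fit treatment and day as fixed effects, with rat as a random effect. Add a treatment-by-day term if you want to know whether the response builds over time, and account for cage or isolator where the design allows. Contrast vancomycin with saline, control the false discovery rate across metabolites, and report fold changes with confidence intervals. Leave out compounds that are undetectable in both groups, as bacterially produced bile acids should be.

Follow up the creatinine with kidney injury markers and histology, because vancomycin can be nephrotoxic and reduced clearance could also raise acylcarnitines. That would still be a host effect. You need no additional arm to exclude bacteria. Simply state that the conclusions apply to germ-free males.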